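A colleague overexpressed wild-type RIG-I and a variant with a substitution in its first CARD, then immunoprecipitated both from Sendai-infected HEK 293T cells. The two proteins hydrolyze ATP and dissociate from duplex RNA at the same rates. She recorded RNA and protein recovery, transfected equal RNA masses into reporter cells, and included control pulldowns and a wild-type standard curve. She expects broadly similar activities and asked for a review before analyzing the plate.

Her expectation is reasonable, and she can analyze the plate as planned. This comparison becomes misleading when a variant binds ATP but cannot hydrolyze it. Such a protein apparently stays on plentiful host duplexes in place of viral RNA, and the RNA recovered with it can be essentially inactive. Her variant turns over ATP and leaves duplexes normally, so there is no reason to predict that collapse. The CARDs relay the signal downstream, and any signaling defect stays behind when the RNA is extracted, because the reporter cells use their own RIG-I.

She should subtract the signal of the control pulldowns, confirm that the samples fall within the responsive part of the standard curve, and convert each reading into an equivalent mass of wild-type RNA. Dividing that by the mass transfected gives relative activity per nanogram. She should report it with its variation across independent pulldowns, alongside RNA yield per recovered protein.

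If activities and yields are similar, she can take them at face value as similar capture of stimulatory RNA.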